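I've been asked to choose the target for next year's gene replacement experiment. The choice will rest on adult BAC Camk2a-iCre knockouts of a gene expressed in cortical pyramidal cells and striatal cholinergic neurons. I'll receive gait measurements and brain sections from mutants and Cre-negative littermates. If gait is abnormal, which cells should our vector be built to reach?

Ordinarily I'd pick cortex from the driver's reputation, but that overlooks its recombination in about 80% of striatal cholinergic interneurons. I expect our gene to be lost there too, so a cortical vector could miss the cells responsible. I'll co-stain both genotypes for choline acetyltransferase and our protein, counting each per square millimeter. Protein loss with preserved cholinergic density means those neurons survive as a second candidate target. I'll hold the vector order and first try cortical viral Cre, to see whether cortical deletion alone disturbs gait.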